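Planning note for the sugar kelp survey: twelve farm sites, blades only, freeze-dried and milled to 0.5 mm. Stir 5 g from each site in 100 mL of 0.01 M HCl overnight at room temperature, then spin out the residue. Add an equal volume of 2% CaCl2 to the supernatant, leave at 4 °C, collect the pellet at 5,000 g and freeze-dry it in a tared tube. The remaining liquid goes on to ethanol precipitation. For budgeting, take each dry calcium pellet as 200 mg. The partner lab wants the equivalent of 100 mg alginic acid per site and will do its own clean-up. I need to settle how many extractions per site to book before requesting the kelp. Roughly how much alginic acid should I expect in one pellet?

The 200 mg is a weight, and a balance counts everything that spins down and fails to evaporate. It would be tempting to call it calcium alginate and take about nine tenths as alginic acid, but that requires the alginate to have dissolved in the first place.

In the blade, alginate is largely held in insoluble wall gels. Dilute acid converts it towards alginic acid, which is also insoluble. That is why this treatment is used to extract fucoidan and laminarin, while alginate normally needs a subsequent alkaline step. Milling and overnight stirring improve access without changing that chemistry. The kelp will consume some of your acid and raise the pH above 2, so a little alginate could escape, but you have added nothing to sequester the calcium that crosslinks it. Most should remain in the residue you spin out.

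Could you get a sizeable pellet with hardly any alginate? Yes, because calcium can bring down inorganic salts and some protein, phenolics and sulfated polysaccharide, along with leftover fines. The pellet is also unwashed, so freeze-drying retains the calcium chloride, sea salts and mannitol in its trapped liquid. Your partner's clean-up can remove these, but cannot supply missing alginate.

I would therefore expect very little alginic acid per pellet, perhaps a few milligrams to a few tens, and would budget it as zero. I am fairly confident it will fall well short of 100 mg, although that range is only a judgement.

The residue is a much better source. At a typical alginate content of 15 to 30%, 5 g of blades holds 750 to 1,500 mg, so even 20% recovery would suffice. Book one extraction per site, adding a sodium carbonate extraction of the acid-treated residue and precipitating the alginate from that. Before requesting all the kelp, have the partner measure uronic acids in one trial preparation to confirm the yield.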